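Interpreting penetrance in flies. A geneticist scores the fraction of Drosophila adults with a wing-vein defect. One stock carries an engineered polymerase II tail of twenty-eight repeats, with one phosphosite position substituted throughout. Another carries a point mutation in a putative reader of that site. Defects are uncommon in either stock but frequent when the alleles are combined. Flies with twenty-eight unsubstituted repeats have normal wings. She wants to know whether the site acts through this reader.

Count the mutations before interpreting the cross. The native fly tail has more than forty repeats, so the affected animals differ from wild type in site, reader and length. Lost repeats can be harmless alone, leave the phosphosite phenotype unchanged, and still convert epistasis into strong synergy.

The decisive animal is the double mutant with a full-length tail. Have that tail synthesized with the substitution throughout, replace the endogenous sequence, and raise all eight combinations of the three factors in replicate crosses. Short unsubstituted tails paired with the mutant reader will reveal whether truncation suffices for the interaction.

For each length, call the single-mutant penetrances a and b. When background is negligible, expect a + b − ab under independence and roughly max(a, b) under epistasis. Give confidence intervals, since rare defects may leave these indistinguishable.

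Epistasis at full length supports action through the reader. Synergy at both lengths suggests separate contributions, though two weak alleles in one pathway can also synergize. Length-dependent reversal rests on one yeast protein pair, so only these crosses can establish it for her alleles.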